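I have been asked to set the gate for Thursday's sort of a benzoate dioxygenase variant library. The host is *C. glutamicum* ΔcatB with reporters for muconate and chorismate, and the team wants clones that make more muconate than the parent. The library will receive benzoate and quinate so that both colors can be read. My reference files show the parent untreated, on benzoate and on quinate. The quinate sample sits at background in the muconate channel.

Each cell's brightness comes from uptake, conversion and reporter expression, and a second substrate can influence any of these. Quinate cannot become muconate in this host, but even 0.1 mM can strengthen the benzoate response. If I draw the gate just above the benzoate-only parent, I risk collecting ordinary cells as winners.

Above all, I need the parent grown in the library's exact mixture, and I will set the gate against that distribution.

Beforehand, I will grow replicate parent cultures with no feed, benzoate, quinate and both, using unsaturated doses that leave growth intact. From mean muconate fluorescence I will calculate E = (F_both − F_quinate)/(F_benzoate − F_none). A value above 1 by more than replicate scatter means the old reference is too dim. I cannot borrow a correction factor, because the evidence covers only fluorescence in rich medium.

If we later want to remove the boost, we can delete qsuB, which routes quinate carbon to protocatechuate, then repeat the four feeds and recalibrate both colors. Either way, I will confirm hits by HPLC before calling them better producers.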